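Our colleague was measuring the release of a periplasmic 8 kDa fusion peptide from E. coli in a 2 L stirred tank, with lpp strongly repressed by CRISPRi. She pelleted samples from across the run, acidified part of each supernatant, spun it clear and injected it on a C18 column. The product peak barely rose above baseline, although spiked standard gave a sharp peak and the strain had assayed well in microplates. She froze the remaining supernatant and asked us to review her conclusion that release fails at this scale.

Her conclusion is premature, because this preparation can miss nearly all the peptide. Cells strongly depleted of Lpp shed outer membrane vesicles, which probably enclose the product and resist acid extraction. Her spike was free peptide, so it never tested that extraction. Microplate success does not transfer either, possibly because extra magnesium and calcium in reactor medium stabilize vesicles. She should measure again with detergent.

1. Use untreated, cell-free supernatant from every time point. Avoid acid precipitation, filtration and ultracentrifugation, which may remove vesicles.
2. Heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel. Every gel needs a purified peptide dilution series and a pre-induction sample to reveal comigrating host proteins.
3. Stain with Coomassie and quantify the intact band within the standards' linear range, excluding fragments.
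4. Divide micrograms in the band by microliters of original supernatant loaded to obtain g/L. Multiply by the liquid volume fraction for titer per liter of broth.
5. Run HPLC on the same early, middle and late samples, and adopt it only if the methods agree within replicate error throughout. If a clear band has little HPLC signal, report the gel value, confirming identity by immunoblot or mass spectrometry if uncertain.
6. Repeat the comparison after changing medium, scale or knockdown strength. Check any new extraction against the gel too, since even urea may leave vesicles closed.

To investigate a mismatch, she can blot supernatant for OmpA against a control without knockdown and estimate lysis from extracellular DNA. Elevated OmpA with little lysis suggests vesicles, which electron microscopy can confirm.

The evidence covers one peptide in one host background, and enclosure remains an inference, so her own comparison should decide. Densitometry is less precise than HPLC, and the gel may count product that purification cannot recover.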